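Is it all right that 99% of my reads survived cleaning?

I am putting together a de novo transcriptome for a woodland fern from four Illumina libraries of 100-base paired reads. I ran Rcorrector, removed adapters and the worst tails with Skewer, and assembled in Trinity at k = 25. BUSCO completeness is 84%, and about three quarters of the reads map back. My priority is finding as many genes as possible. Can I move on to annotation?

Yes, go ahead. Keeping nearly every read becomes a concern when the reads are headed for SOAPdenovo-Trans, which at k = 25 can miss about half the BUSCO genes it would find after stricter cleaning. For that program, you would follow error correction with adapter clipping and a Q15 sliding window, and accept a sizeable loss of reads.

You assembled with Trinity, which is far less sensitive. Light trimming preserves coverage and usually leaves its assemblies slightly more complete, so your preparation fits your goal. Trimming harder might give a cleaner set of transcripts, but would probably cost a few genes. Your BUSCO score and mapping rate give no reason to start again.

Keep the assembly, predict open reading frames with a tool such as TransDecoder, and search the resulting proteins against a curated protein database and a domain database. Retain Trinity's gene-to-transcript map so that you do not count isoforms as separate genes. In your methods, report the Skewer settings, the software versions and the BUSCO lineage you used.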